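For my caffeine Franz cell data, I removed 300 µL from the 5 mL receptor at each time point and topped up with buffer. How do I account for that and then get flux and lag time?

Add back the caffeine removed in all earlier samples, then fit the straight part of the cumulative permeation curve.

1. With concentrations in µg/mL, calculate the cumulative amount in µg as (5 × current concentration) + (0.3 × sum of all earlier concentrations). For example, readings of 10, 20 and 30 µg/mL give 50, 103 and 159 µg. Apply any assay dilution factor first.
2. Divide by the exposed area in cm², using the cell orifice, and plot against time in hours.
3. Fit a line through the steady region, ideally with at least four points, excluding the early curve and any late plateau. Do not force it through zero. The slope is the steady-state flux in µg/cm²/h.
4. Find the lag time where that line crosses the time axis, which is minus the intercept divided by the slope.

Fit each cell separately, then report the mean and standard deviation. If you also want the permeability coefficient in cm/h, divide flux by donor concentration in µg/mL.

This assumes a nearly constant donor and a receptor below about 10% of saturation. If a small dose depletes and gives no straight region, report maximum flux and cumulative amount instead. A negative lag time usually suggests damaged skin, a leak or fitting into the plateau.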